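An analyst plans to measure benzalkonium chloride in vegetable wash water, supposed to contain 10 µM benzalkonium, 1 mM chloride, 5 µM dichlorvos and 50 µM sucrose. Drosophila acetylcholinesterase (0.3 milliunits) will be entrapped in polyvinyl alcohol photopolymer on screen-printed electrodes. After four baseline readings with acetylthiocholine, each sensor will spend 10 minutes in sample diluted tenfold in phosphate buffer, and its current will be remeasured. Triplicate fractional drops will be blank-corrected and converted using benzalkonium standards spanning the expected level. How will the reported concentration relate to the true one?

Your sensor's current reflects how quickly the enzyme produces thiocholine, so anything that inhibits the enzyme will be counted as benzalkonium. After dilution, the sensor sees 1 µM benzalkonium, 0.1 mM chloride, 5 µM sucrose and 0.5 µM dichlorvos. The chloride and sucrose are far too dilute to matter in buffer.

Dichlorvos, however, is an insecticide that phosphorylates this enzyme's active site, and its effect accumulates throughout the incubation. Losing even a tenth of the activity in ten minutes would require a rate constant of only about 2 × 10⁴ per molar per minute. For insect acetylcholinesterase, a rough figure is 10⁵ to 10⁶ or more, implying anything from about 40% to virtually complete inactivation. The polymer may slow access somewhat, but this small, neutral molecule should penetrate readily, and there is far too little enzyme to deplete it. Benzalkonium binding might protect some enzyme, but only partially. You would therefore see a large drop even with no benzalkonium present, and neither a buffer blank nor benzalkonium standards would correct for it.

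The reported concentration will be much higher than the true 10 µM, quite possibly beyond the top of the calibration. Further dilution or standard addition won't reliably fix this. Remove the dichlorvos first, for example by alkaline hydrolysis followed by neutralisation, checking the treatment with dichlorvos-only and benzalkonium-only controls, or measure benzalkonium by LC–MS. Inhibition that persists after thorough rinsing would help confirm the dichlorvos contribution.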